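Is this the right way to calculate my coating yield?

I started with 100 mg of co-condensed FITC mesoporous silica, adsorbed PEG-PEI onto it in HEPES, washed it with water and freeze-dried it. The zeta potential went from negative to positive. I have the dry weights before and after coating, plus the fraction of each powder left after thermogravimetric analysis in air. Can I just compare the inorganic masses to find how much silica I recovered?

Yes, you can. Multiply each dry weight by its residue fraction, expressed on a dry basis, and divide the final inorganic mass by the starting one.

People get into trouble with these particles when they estimate recovery from the green emission. PEG-PEI can suppress most of that signal at neutral pH, so a good yield looks like a heavy loss. Your numbers all come from weighing, which dimming cannot affect. Burning off the organic material already accounts for the added polymer, so report your ratio as the silica recovery.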